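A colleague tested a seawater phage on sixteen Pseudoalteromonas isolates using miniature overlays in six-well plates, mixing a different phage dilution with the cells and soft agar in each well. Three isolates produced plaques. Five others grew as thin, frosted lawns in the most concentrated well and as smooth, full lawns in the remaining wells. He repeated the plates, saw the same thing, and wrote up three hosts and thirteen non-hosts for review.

The five frosted isolates should read "undetermined". Like an opaque spot, a thinned overlay can reflect either non-productive damage or replication too limited in agar to make plaques. Repeating the plates cannot distinguish them. He should infect each in exponential-phase broth at about 0.1 phage per cell, shake for 24 hours, and compare starting and final cell-free titres on the propagation strain. A rise that recurs in independent experiments and exceeds both titration error and any change in a phage-only control identifies a host. Many such isolates show none, so each needs testing.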